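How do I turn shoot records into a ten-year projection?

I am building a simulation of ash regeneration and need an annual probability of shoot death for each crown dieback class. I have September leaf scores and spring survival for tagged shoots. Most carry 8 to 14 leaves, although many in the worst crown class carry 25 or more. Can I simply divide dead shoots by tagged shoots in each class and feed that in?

Those shoots with 25 or more leaves on your worst trees are probably vigorous collar sprouts. Such growth can largely escape necrosis and next-spring death despite its susceptible host, so pooling could make your simulated dying trees recover.

Check their origin, split the records at more than 20 leaves, and calculate separate probabilities within each crown class. Apply only ordinary-shoot rates to branches. The evidence is limited, so plot mortality against leaf count within plots and years to test the split. Do not assume that sprouts keep their advantage for a decade.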